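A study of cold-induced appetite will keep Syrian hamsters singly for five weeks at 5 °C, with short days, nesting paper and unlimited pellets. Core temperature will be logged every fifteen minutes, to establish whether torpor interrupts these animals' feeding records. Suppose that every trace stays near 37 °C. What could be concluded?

Model answer: This is a negative result from one well-supplied condition, which can conceal responses needing a second signal. In cultured blood vessels, for example, a drug's damage may be obvious only with added growth factors. Here, plentiful food does delay hibernation, to roughly three months. Stepping down to 10, 5 and then 3 g daily after three weeks of acclimation would bring it on near day 31.

That would matter for a claim that the hamsters cannot hibernate. The question, however, is only whether these fed animals become torpid during these five weeks, and the loggers answer it directly. Conclude that torpor did not interrupt the records, and analyse all five weeks of intake as planned, with no food-restricted group.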